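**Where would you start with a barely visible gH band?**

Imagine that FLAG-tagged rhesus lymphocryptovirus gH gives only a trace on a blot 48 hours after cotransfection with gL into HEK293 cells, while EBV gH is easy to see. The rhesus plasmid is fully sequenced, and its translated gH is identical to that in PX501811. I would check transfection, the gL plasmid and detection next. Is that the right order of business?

**Best answer**

Yes. A construct copied from RefSeq NC_006146.1 would send me to the sequence first, since that version has an altered stretch around residue 614 and reportedly expresses badly in mammalian cells. Yours matches PX501811, which excludes that explanation.

Check the concentration and integrity of both DNA preparations, then repeat with healthy cells and a little fluorescent reporter plasmid to assess delivery. Confirm that gL is being made, and try a few gH-to-gL ratios at constant total DNA. Make sure that the FLAG tag is in frame and won't be removed with the signal peptide. Blot both lysate and medium if the construct is meant to be secreted, and include a loading control and a known FLAG-positive sample.

Judge progress by whether you have enough protein for your assay. The relative expression of rhesus and EBV gH isn't established, so unequal bands alone don't prove that anything is broken. Keep your insert and work through the usual checks.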